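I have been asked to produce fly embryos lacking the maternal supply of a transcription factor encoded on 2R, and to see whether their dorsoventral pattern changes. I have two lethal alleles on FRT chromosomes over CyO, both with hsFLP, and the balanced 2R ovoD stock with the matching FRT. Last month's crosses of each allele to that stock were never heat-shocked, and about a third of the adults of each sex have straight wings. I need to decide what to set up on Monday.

My concern on this arm is what happens with grainyhead. The common 2R ovoD chromosome is lethal over grh alleles, probably because the transgene sits in grh. Those clones must be made over FRT GFP, with GFP-negative embryos picked by hand.

But my straight-winged flies are the mutant/ovoD class, and a third is their expected share. The mothers I need survive, so sorting would only add work. I'll repeat the ovoD crosses, heat-shock the larvae, mate the straight-winged virgins and collect their embryos. Unshocked sisters will serve as my sterility control.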